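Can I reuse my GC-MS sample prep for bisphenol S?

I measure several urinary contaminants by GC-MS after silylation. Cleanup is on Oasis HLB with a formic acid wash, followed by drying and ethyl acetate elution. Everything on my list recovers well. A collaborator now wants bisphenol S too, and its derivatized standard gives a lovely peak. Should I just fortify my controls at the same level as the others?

**Best answer:** Compare sorbents first. With that wash and eluent, HLB can lose most of certain phenolic or acidic compounds, including bisphenol S, while others recover fully. This happens before any detector is involved.

On both HLB and Bond Elut Plexa, run blanks and spike pooled urine in triplicate before and after extraction, ahead of silylation. Recovery is 100 × before area / after area. Include your whole list, since polar neutrals can favor HLB and the evidence is too thin for firm predictions. Fix large losses by changing sorbent or eluent, then choose levels.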